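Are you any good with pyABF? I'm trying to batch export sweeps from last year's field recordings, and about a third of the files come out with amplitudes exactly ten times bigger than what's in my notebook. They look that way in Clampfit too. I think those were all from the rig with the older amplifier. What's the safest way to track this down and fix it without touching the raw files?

Yes. This is almost certainly a gain mismatch saved at acquisition. If the older amplifier wasn't telegraphing its gain, Clampex would have stored the wrong scale factor, which both Clampfit and pyABF then apply.

1. Work from a copy, and list each file's rig, date, channel, units and ratio of measured to notebook amplitude. Check that the tenfold errors all belong to that rig.

2. Compare a good and a bad file using abf.headerText, looking at fInstrumentScaleFactor, fSignalGain, nTelegraphEnable and fTelegraphAdditGain. Identical headers don't exclude the problem, because a manual gain switch or external amplifier can go unrecorded.

3. Confirm that the notebook is right by feeding a known signal, such as 1 mV, through that rig with last year's settings. If the rig is gone, use recorded calibration pulses or your gain notes.

4. Make a CSV of filename, channel, correction factor and reason, with 0.1 for confirmed cases and 1 otherwise. After abf.setSweep(i, channel=ch), export abf.sweepY * factor to a new folder. Have the script stop on unlisted files, and avoid guessing factors from amplitude.

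Spot-check several exports against the notebook and look for clipped peaks, which rescaling can't recover. Results normalized to baseline are unaffected if the gain stayed constant, but absolute amplitudes and slopes need recalculating.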